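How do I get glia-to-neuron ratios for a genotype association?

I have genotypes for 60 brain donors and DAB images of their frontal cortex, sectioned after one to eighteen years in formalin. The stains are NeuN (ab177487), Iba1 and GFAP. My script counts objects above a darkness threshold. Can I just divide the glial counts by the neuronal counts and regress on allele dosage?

Those ratios could be hugely inflated for older specimens. Your NeuN antibody works on year-old tissue, but from roughly five years its signal can vanish, taking your denominator with it.

Restain with Abcam's mouse ab104224 at 1:5,000, which can detect neurons after twenty years. Go by that capability, as both products are monoclonal. Reports are inconsistent, so confirm it at your storage extremes.

Then include fixation duration in the regression and inspect each marker against it. NeuN, Iba1 and Nissl grow fainter while GFAP may intensify, changing which objects cross your threshold.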